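Can a test pass its positive control and still miss a positive? In kidney chips, a known harmful drug raises the injury marker KIM-1 in the outflow. Other compounds kill cells without raising it, perhaps because they impede its release. Whenever detection involves an added requirement, a control vouches only for cases that meet it.

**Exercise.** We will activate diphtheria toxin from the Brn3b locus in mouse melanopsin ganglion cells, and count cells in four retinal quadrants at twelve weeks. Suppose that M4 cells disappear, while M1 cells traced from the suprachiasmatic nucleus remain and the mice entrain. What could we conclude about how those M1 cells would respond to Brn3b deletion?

**Solution.** M4 loss, like the control drug, shows that the test detects one kind of positive, here strong expression. Reaching a lethal dose is the counterpart of marker release, and weak expressers probably never get there. Concluding "no response" would underestimate the knockout.

Survival leaves dependence open, and these cells do express and use Brn3b. Size follows expression down from M4 to M2 to M1, and deletion takes M1 cells below their normal values. Measure their mRNA directly by in situ hybridization, then compare knockout and control somas and arbors quadrant by quadrant. Also record three weeks of wheel running (12:12, 100 lux). Over the last eight days, expect knockouts to remain entrained, but with a weaker periodogram peak and a larger share of activity in the light.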